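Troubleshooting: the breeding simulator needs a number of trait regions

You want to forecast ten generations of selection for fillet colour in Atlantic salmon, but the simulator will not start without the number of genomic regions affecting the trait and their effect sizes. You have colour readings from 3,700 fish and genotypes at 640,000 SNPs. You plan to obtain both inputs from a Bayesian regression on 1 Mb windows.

Thin evenly to around 50,000 SNPs before estimating the proportion of contributing windows, and use one shared effect variance. Multiply the posterior mean by the window count to get your region number. Then freeze that proportion while estimating effects from every SNP.

With markers far exceeding fish, skipping the thinning can implicate almost the entire genome, distorting your forecast. Giving windows their own variances largely echoes your initial setting. Validation is limited, so try recovering known proportions from simulated colour traits. If that fails, forecast across several assumed values.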